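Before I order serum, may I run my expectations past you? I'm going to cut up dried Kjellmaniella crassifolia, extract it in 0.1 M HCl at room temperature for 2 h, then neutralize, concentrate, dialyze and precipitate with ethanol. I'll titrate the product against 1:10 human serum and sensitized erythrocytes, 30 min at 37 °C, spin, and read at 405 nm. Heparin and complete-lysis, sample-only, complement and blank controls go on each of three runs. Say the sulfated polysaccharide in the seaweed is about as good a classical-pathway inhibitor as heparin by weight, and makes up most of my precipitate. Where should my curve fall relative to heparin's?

The comparison assumes that a milligram of precipitate represents the seaweed's polysaccharide as fairly as a milligram of heparin represents heparin. Only the seaweed undergoes this acid treatment, so any damage would not cancel. Complement inhibition depends on sulfation and chain length, and acid can reduce both. A severalfold loss of potency, however, would require substantial desulfation or cleavage into much shorter chains. Two hours in 0.1 M HCl at room temperature is mild, and neutralization comes before concentration. Some cleavage is possible, but these large fucans should remain long and well sulfated.

The second difference is purity. Laminarin, residual alginate and moisture add weight without equivalent activity. Acid extraction leaves most alginate insoluble, and dialysis removes salts and mannitol. With the active polymer making up most of the product, the penalty is less than twofold. At 70 percent purity, for example, the IC50 would rise about 1.4-fold.

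Finally, brown pigment could absorb at 405 nm and disguise inhibition, whereas heparin is colourless. That error would not cancel either, but subtracting the sample-only reading at each concentration deals with it.

The curve should therefore lie close to heparin's, probably slightly towards higher concentrations, with an IC50 roughly one to two times heparin's by weight. The slopes need not be identical. A shared twofold dilution series spanning heparin's full inhibition range should capture both curves, and the serum can be ordered for the plan as it stands.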